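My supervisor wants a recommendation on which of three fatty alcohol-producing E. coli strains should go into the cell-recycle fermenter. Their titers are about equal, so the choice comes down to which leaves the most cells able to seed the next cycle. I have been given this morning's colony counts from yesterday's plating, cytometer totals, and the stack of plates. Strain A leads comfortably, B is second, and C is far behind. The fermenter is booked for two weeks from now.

First I must save those plates and follow them until the counts stop rising. My whole recommendation rests on survival, and one night's growth blends survival with how soon the survivors wake up. Cells stressed by their own product can keep appearing for some five days, on different schedules even in sister strains. C could have the most survivors and merely be slow. It could also be both slow and mostly dead. Today's numbers cannot tell me which.

I will check that the stack covers independent cultures on nonselective agar, a range of dilutions, an inactive-enzyme control, and blanks. If it does not, there is time to replate. Sparse plates stay, since they may fill in.

They have had their night at 37°C, so I will ink every existing colony and move them to the bench in a loosely closed bag to limit drying. Each day I will ink and log whatever is new. I am allowing a minimum of five days, and I will close the log only after all strains show two straight days without a new colony. Five days is a thinly supported estimate, so the log decides.

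Next I will take plates finishing at around 30–300 colonies and compute CFU/mL = colonies / (plated volume in mL × dilution fraction). That figure over the cytometer's cells/mL is the culturable fraction. I expect nearly one for the control, and nothing on blanks kept just as long. Dividing this morning's counts by the final ones will show whether the strains were undercounted unequally.

Only then will I recommend a strain, using the final culturable fractions. I will give time to plateau beside them, since slow recovery may matter for recycling in its own right. If the fermenter will be harvested at a different culture age, I need to find the endpoint again at that age.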